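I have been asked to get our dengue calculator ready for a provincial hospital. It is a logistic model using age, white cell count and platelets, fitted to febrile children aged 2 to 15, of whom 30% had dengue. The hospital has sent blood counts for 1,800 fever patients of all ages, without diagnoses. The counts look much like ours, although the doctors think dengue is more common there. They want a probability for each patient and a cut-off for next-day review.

What I need most is their prevalence, and it has to come from confirmed diagnoses.

I am tempted to extract it from the spreadsheet by expectation-maximisation (EM) or confusion-matrix inversion. Both assume that predictors are distributed identically at the two hospitals within dengue patients, and within everyone else. Similar-looking counts do not establish that. If cases score 0.3 above non-cases on average, a stray shift of 0.03 reads as ten points of prevalence. Overshooting by a fifth would be unsurprising. Averaging the predictions may be less biased, but it leans towards our 30%, so I cannot rely on that either.

My order of work is as follows.

1. I will restrict use to ages 2 to 15. The model may rank adults poorly, and no prevalence correction fixes ranking.
2. I will request recent, representative laboratory results, or testing of consecutive eligible children whatever their scores. For prevalence π and 95% margin d, I need n = 3.84π(1 − π)/d², so about 100 children for ±10 points or 400 for ±5.
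3. Meanwhile, I will mark the probabilities as uncalibrated, take their mean as a rough guess, and see whether plausible prevalences change who gets reviewed. EM is only a sensitivity analysis, and bootstrapping will not expose its bias.
4. With π measured, I will convert each prediction p to q using logit(q) = logit(p) + logit(π) − logit(0.30), where logit(x) = ln[x/(1 − x)].
5. I will compare calibration plots and deviance before and after, on held-out confirmed children, because even the correct prevalence does not always help. If calibration stays poor, I will refit the intercept and slope on logit(p), or retrain.
6. I will choose the cut-off with their doctors on local results, since ours may balance sensitivity and specificity badly there.

My sampled π carries its own uncertainty, and I must refresh it when the season turns.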